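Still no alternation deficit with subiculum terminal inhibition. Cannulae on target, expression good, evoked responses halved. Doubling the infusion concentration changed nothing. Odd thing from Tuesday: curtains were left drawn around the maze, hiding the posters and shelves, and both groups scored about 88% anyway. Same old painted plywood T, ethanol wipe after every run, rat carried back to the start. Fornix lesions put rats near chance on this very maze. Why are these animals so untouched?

Tuesday is your best clue: the rats don't need the room's landmarks, so they can probably solve this maze without the information your pathway carries. Fornix lesions disconnect far more and can take out the backup strategies too, so they don't show that this task is sensitive to losing one projection.

I'd consider three backups:

- Most likely they are using cues on the maze. Old painted plywood holds scent and has distinctive marks and textures that ethanol won't remove. Give the sample on one maze and the choice on a duplicate put in the same position, or use fresh arm liners for each run. A drop implicates local cues.

- They may be alternating direction, going east after west. Their sense of heading survives curtains and a short carry. Turn your T 90 degrees between runs, which preserves local cues and turns but makes heading uninformative.

- They may be alternating body turns, though this is less likely when they are carried back. Start the choice run from the opposite side, where reversing the last turn takes them back to the place already visited.

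Start by turning the T, curtains drawn, since it costs nothing. If accuracy holds, they are using local cues or turns, and the liners will help separate those. Mix a few probes into each session until you have about 24 per rat, under both vehicle and inhibition, because inhibited rats may use a different strategy.

For the next experiment, I'd use a rotatable, sealed plastic cross maze blocked to form a T, curtains open. The fourth arm lets you make local cues unreliable without moving the start. Between sample and choice, rotate it 90 or 180 degrees, varying angle and direction unpredictably. Reset the block, release the rat from the same place in the room, and reward the unvisited room location. Give at least four drug-free rotation sessions, aiming for around 80%. Go back to the original concentration and test both groups on standard and rotated sessions, with matched handling and a delay near 10 seconds.

Heading remains available, so check whether drawing the curtains now hurts performance before spending more infusions. If it doesn't, try carrying the rats in an opaque box, gently turned.

If they depend on landmarks and are still unaffected, even at a delay of about 30 seconds, the remaining half of transmission may be enough, or a parallel route may compensate. Inhibiting the projection's cell bodies would be my next step, accepting that this also affects their collaterals.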